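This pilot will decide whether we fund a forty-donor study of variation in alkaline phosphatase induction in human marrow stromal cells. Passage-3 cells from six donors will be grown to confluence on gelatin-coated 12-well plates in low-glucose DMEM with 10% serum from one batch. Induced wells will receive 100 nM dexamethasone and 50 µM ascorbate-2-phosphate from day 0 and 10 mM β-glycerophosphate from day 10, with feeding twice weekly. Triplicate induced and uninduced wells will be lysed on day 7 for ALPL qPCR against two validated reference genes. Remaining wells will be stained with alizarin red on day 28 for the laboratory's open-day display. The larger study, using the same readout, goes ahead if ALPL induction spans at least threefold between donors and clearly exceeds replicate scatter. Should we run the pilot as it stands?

The first thing that catches my eye is that β-glycerophosphate starts on day 10, after you lyse on day 7, so your measured cells never see the full osteogenic cocktail. But that cocktail was put together to produce mineralized matrix, and β-glycerophosphate is there chiefly to supply phosphate. Early ALPL induction in human marrow stromal cells is driven mainly by dexamethasone, which is present from day 0 at a standard dose. The late addition could affect the alizarin red, and that only decorates your open day.

Is day 7 too early, then? It would be for mineral, but ALPL transcript is normally well up by then. Donors may differ in speed as well as in final level, yet your larger study uses the same readout, so the pilot samples exactly the variation it would measure. Twice-weekly feeding would bother me with plain ascorbate, which oxidizes quickly, but you are using the stable phosphate ester. Confluent sheets can peel over four weeks, though that again threatens the display much more than a one-week harvest.

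Could something masquerade as donor variation? You have fixed the serum batch and passage, started from confluence and validated the reference genes. Basal ALPL differs between donors and will influence fold induction, but your uninduced wells let you see that, and expression is usually high enough to give a reliable denominator. Six donors cannot estimate the population spread precisely, and triplicate wells do not capture every source of variation between runs. Still, you are asking only whether a large spread stands clear of assay noise, and this design is proportionate to that decision.

I can't tell you whether the donors will span threefold, but I am confident this is a fair test of it. Run the pilot as it stands.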